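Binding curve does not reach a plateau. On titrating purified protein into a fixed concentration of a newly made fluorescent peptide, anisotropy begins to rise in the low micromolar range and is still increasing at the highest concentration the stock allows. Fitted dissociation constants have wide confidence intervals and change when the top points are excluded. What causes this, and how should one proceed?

The likeliest cause is weak binding, with a Kd near or above the highest protein concentration. Without a plateau, the fit cannot separate affinity from bound anisotropy, so the estimate wanders. Reaching 90% saturation takes about nine times the Kd.

The rise could also come from nonspecific binding, often through the dye, or from viscosity and scatter introduced by the stock. To distinguish these, repeat the titration with a scrambled peptide carrying the same dye, with storage buffer alone, and with protein but no tracer. A rise with scrambled peptide alone suggests sticking, so try 0.01% Tween 20, at least 150 mM salt or another dye. A rise with storage buffer usually means glycerol, which should be matched across wells. Signal from protein alone calls for spinning the stock and subtracting blanks from each channel. Displacement by excess unlabelled peptide supports specific binding.

If binding is specific, concentrate the protein and use small wells to extend the range. If it should be much tighter, check the peptide's mass and the protein's activity, and move the label to the other end. A dye can greatly weaken binding, perhaps by clashing with the target, even at an end that tolerated fusion to phage. The curve describes only the conjugate, so measure the unlabelled peptide by competition or surface plasmon resonance before dismissing the sequence as weak.

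Where saturation remains out of reach, report an approximate lower limit for the labelled peptide's Kd. For a firm value, compete the unlabelled peptide against a tighter tracer, or use NMR, titrating peptide into fixed protein.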